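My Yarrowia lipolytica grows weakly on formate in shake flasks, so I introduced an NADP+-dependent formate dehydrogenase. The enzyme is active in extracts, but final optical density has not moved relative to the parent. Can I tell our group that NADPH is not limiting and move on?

Not yet. Formate inhibits respiration, and extra NADPH may add enough oxidative damage to hide a benefit. Grow three independent clones per strain with and without 10 mg/L butylated hydroxytoluene, matching the solvent. Divide the engineered-to-parent biomass ratio with this antioxidant by the ratio without it. Keep the construct if that value exceeds one beyond its uncertainty and the protected engineered strain beats the protected parent. Equal gains mean only general stress relief. Evidence is thin and labs disagree, so also measure reactive oxygen species in your four groups.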